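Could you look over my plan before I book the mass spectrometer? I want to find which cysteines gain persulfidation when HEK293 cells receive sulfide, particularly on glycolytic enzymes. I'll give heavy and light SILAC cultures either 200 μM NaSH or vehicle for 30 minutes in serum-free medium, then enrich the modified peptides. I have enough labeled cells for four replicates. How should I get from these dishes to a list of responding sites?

Hold back those cells until you have tested the donor. In HEK293 cells, that pulse leaves almost no sites measurably increased, whether you use NaSH or Na₂S. The polysulfide Na₂S₄ raises nearly all quantified sites. Results with the salts differ between labs for unknown reasons, and they do raise total persulfidation in several other cell types over 1 to 24 hours.

1. Pilot vehicle, NaSH and Na₂S₄, with both donors at 200 μM for 30 minutes. Use your own cells and the workflow below. A purified glycolytic enzyme is no shortcut, since enzyme activity can rank donors differently.
2. Quench with trichloroacetic acid and label with iodoacetyl-biotin under denaturing conditions. Mix each SILAC pair, digest, and save some input.
3. Capture on streptavidin, elute with TCEP and alkylate. Exclude eluted peptides lacking cysteine from the analysis. Identification is indirect, because elution removes the extra sulfur.
4. Calculate treated-to-vehicle ratios, since untreated cells also yield many putative persulfide peptides. Divide each by the median ratio of non-cysteine peptides in the input. Centering the eluate would erase a broad increase.
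5. In the full experiment, swap labels across the four replicates. Accept sites quantified in at least three, with a rise of at least 1.3-fold and p ≤ 0.05 in a one-sample t-test.

If NaSH raises the pilot signal, proceed, but don't assume that H₂S itself is responsible, because the salt carries trace polysulfide. If neither donor works, troubleshoot reagents, enrichment and normalization. If only Na₂S₄ works, try other NaSH doses and times, or measure total persulfidation. A flat result can still hide small changes or changes on rare proteins.

If a map of susceptible cysteines would answer your question, use Na₂S₄, without counting on those sites matching endogenous H₂S targets. Otherwise, book the full run once a NaSH condition passes the pilot.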